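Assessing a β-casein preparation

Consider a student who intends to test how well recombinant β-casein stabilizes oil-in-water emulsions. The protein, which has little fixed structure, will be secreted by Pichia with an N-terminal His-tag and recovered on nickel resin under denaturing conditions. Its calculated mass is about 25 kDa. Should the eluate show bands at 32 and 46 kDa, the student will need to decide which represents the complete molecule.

A secreted, disordered protein is called full length only when both termini have been demonstrated. Migration is insufficient, because O-linked mannose added by yeast can make a shortened chain run above the mass expected for the whole one. Recovery on nickel is also insufficient, as fragments that have lost their tag can accompany tagged protein even in 6 M guanidine. The reason for this is unsettled, and the absence of a native histidine cluster does not exclude it.

Begin with paired blots of reduced eluate, one probed for His and the other for β-casein. Load a tagged control in a similar amount so that a missing signal can be interpreted. A band recognized only by the casein antibody is a suspected fragment. A band recognized by both still requires evidence for its C-terminus.

Next, sequence the N-terminus of both bands. To examine the other end, prepare a construct with the tag at the C-terminus, and apply sequencing and the tag blot to that product. Take forward to the emulsion tests a preparation whose main band passes at both ends.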